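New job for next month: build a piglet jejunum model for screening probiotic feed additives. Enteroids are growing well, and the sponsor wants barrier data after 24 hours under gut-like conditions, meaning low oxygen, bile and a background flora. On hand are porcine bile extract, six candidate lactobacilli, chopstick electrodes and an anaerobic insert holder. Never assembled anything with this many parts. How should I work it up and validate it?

Build it in stages, but tune bile and flora together, and add the lactobacilli only once the background model reliably survives 24 hours.

In week one, seed about 100,000 to 200,000 cells per collagen-coated 6.5 mm insert, with 10 µM Y-27632 for the first two days. Differentiate at confluence until TEER plateaus. Next, test the holder with buffered, low-sugar anoxic medium above and oxygenated medium below, confirming anoxia with a probe or resazurin.

In weeks two and three, remove antibiotics and titrate one lot of bile extract from about 0.01 to 0.3% apically in the holder, with and without two or three defined pig commensals, starting around 100,000 CFU per insert. Under low oxygen, bile and flora can each be damaging alone yet tolerated together, because bile restrains growth and bacteria can lessen its toxicity. That is uncertain for pig cells and crude extract, so let the colonised wells decide, even if bile-only or flora-only wells fail. Choose the highest dose at which they stain live and retain roughly 80% of sterile, bile-free TEER, and that your lactobacilli tolerate. Check final counts and pH. Pooled jejunal contents are more realistic but variable, so save them for confirming hits.

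Then screen at roughly one and ten million CFU per insert, in triplicate over three runs, ideally from different piglets. Recheck the bile dose with lactobacilli present, as many deconjugate it. Include sterile, flora-plus-bile and EGTA controls, plus an acid-matched one, since lactobacilli acidify quickly. Healthy barriers leave little room for improvement, so consider a deoxynivalenol challenge arm.

Chopsticks mean breaking the seal, so read TEER only at baseline and 24 hours, at matched temperature, then confirm with 4 kDa FITC-dextran. I'd call it validated when controls separate in every run and replicates vary by under about 20%.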